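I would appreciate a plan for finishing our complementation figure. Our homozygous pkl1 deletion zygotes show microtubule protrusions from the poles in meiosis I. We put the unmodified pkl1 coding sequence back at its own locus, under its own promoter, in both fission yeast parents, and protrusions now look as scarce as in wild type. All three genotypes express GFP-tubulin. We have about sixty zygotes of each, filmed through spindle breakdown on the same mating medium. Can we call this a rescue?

A hasty verdict would see GFP, Pkl1 and meiosis I together and wrongly send you off to validate a motor fusion. That concern arises when the motor itself carries the fluorescent protein, which can leave it partly defective in meiosis I despite normal growth and spores. You restored unmodified Pkl1, and your GFP is a tubulin marker common to all three genotypes. You can analyze this as a standard complementation test.

Code the movies so that the scorer cannot identify the strains. Fix a definition of a protrusion, including minimum length and persistence, and score each zygote once as positive or negative over its entire first division. Plot the affected fraction for each genotype with a binomial confidence interval, showing independent crosses separately.

Compare the restored strain with the deletion using Fisher's exact test. Also give its difference from wild type with an interval, so that readers can judge how complete the recovery is. If blind scoring confirms what you see, report that restoring pkl1 rescues the protrusions.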